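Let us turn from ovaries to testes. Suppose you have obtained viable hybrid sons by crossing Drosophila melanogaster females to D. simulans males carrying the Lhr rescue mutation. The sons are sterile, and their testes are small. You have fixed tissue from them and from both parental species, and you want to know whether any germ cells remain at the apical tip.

Most people would reach for the DSHB rat anti-Vasa. However, it recognizes only the melanogaster parent's protein. In hybrid ovaries, germ cells through stage 3 can show just simulans Vasa, so occupied germaria look vacant. Whether testes behave likewise needs its own check. Choose an antibody that stains early germ cells in both parental species, set your exposure on hybrid tips, and score with that. Add the monoclonal in another color. The fraction of occupied tips it leaves unlabeled tells you how often it would have fooled you.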